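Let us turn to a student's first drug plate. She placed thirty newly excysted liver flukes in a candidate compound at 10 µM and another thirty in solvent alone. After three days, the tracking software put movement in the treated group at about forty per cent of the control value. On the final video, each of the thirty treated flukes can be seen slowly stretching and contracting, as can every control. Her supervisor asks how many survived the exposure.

When can movement mislead us about survival? It does so when we count motionless flukes as dead, since a paralysed juvenile can live for days, and only an independent test such as live/dead staining separates the two. Now look at her video. Every animal is moving under its own power, so there are no motionless flukes to classify. She can answer directly, without a stain, that thirty of thirty were alive at 72 hours. Alongside that, she reports that the compound reduced motility by about sixty per cent.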